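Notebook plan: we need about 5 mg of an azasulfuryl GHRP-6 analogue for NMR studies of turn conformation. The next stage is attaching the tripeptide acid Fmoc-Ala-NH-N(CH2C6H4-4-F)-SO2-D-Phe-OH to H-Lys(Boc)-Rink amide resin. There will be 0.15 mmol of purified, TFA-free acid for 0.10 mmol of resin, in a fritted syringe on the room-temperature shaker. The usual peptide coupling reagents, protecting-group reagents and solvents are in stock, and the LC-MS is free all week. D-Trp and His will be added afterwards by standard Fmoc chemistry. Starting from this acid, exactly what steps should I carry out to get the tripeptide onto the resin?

The material budget is forgiving. At a molecular weight near 900, 0.10 mmol represents about 90 mg of peptide, so 5 mg requires only 6% overall. Even 30% attachment, 80% through the remaining steps and 40% purification recovery would suffice. The real danger is destroying all the acid in one activation.

My concern is competition from within the fragment. The Ala hydrazide nitrogen can reach the activated D-Phe carbonyl through a six-membered ring, and its NH is considerably more acidic than an ordinary amide. Resin amine will be around 0.1 M, whereas a tethered nucleophile can have an effective concentration of molar or more. Once deprotonated, it could win comfortably, making HBTU with excess tertiary amine, especially with preactivation, a poor bet. The neutral hydrazide is a weak nucleophile, however, and base-free carbodiimide coupling with HOBt should lower the anion population by orders of magnitude while leaving useful free amine.

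Masking that nitrogen would block closure, but Boc anhydride or a chloroformate would also activate the free acid, inviting the same reaction. Esterification, protection at competing NH sites and ester cleavage would impose losses that this modest target does not justify. The usual fragment epimerisation worry is smaller here, since sulfamoyl D-Phe cannot form the normal oxazolone.

Deprotect the resin if necessary, wash thoroughly with DMF and drain. Add the acid and HOBt (0.15 mmol each) in about 1.5 mL DMF, then DIC (0.15 mmol, 23 µL), without base or preactivation. Shake for 18 hours and wash. Cyclisation remains a risk, so confirm attachment by microcleavage and LC-MS before removing Fmoc. I am moderately confident this will supply your 5 mg.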